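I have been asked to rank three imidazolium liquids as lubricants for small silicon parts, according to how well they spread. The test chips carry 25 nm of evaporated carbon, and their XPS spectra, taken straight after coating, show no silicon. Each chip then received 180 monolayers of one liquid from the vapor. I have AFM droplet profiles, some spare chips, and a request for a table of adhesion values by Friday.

What are these droplets sitting on now? The spectra only describe the chips before dosing, and ionic liquids can push aside or lift evaporated carbon. With 20 nm on indium tin oxide, I would expect openings by roughly 100–200 monolayers, depending on the liquid. That guidance rests mostly on qualitative images, so I need my own limits for silicon. Otherwise my ranking might partly reflect which liquid uncovers the most support, and replicate chips would repeat the error.

I will first examine the gaps and pinholes by SEM at 20,000–100,000×, looking for retracted carbon and tiny droplets among large ones. Polished silicon offers no helpful grain texture, so I will check suspect patches for AFM steps near 25 nm.

The spares will get 25, 50, 100, 150, and 200 monolayers of each liquid, alongside bare silicon, with undosed references of both surfaces. I will rank the liquids at one dose that every coating survives, avoiding coating edges. If the original chips prove damaged, Friday's table will list apparent angles on an altered surface, and adhesion will wait.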